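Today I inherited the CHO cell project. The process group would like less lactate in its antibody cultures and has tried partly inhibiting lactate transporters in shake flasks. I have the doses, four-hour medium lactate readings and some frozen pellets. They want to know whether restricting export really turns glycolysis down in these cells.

These readings arise from permeability multiplied by driving force, so accumulating lactate could restore output later. Drug or souring medium could also lower intracellular pH slightly, slowing glycolysis and imitating an export bottleneck. Doses and pellets won't settle it. I need overnight output slopes plotted against permeability, measured by lactate washout in cells carrying a pH dye. I'll believe in a bottleneck if both fall proportionally at steady intracellular pH. Precedents conflict: pancreatic cancer lines can compensate, breast cancer and osteosarcoma output can stay down, and lactate hampers mouse T-cell glycolysis. I must check CHO myself.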